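Near the midbrain's midline sit neurons that glow with Pitx3-eGFP yet have little dopamine transporter. I hadn't realised that this standard dopamine-neuron reporter sweeps them into a sort, distorting the pooled RNA profile.

My other reading concerned SMI-32, an antibody for pyramidal neurons. In macaque cortex it also catches probable interneurons, whose receptors can then be credited to the wrong class. Both labels cover more than their users assume.

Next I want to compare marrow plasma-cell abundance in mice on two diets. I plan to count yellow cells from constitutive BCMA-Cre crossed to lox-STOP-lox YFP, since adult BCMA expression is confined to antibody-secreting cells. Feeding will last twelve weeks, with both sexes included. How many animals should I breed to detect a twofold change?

Any calculation assumes that my label stays exclusive outside the ages surveyed. If other lineages acquire it, I'll measure them instead. My equivalents of those stray neurons would be descendants of any embryonic cell that made Cre. They could swamp a real dietary effect, however many mice I used.

Indeed, BCMA's gene, Tnfrsf17, is briefly transcribed at the 4- to 8-cell stages, probably explaining why this driver labels the whole animal with a sensitive reporter. Even a clean direct reporter in adults wouldn't disclose that, so Cre predictions need stage-by-stage data from oocyte through early post-implantation. For counting, I'll use the direct reporter itself, verify that fluorescent cells are CD138+TACI+, and calculate group sizes from their variation in a pilot.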